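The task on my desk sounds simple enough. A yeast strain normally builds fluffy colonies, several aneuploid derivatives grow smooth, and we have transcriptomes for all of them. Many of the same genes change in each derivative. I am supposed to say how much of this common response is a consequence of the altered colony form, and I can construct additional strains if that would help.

The standard move is to let flo11Δ stand for smoothness, but that can greatly inflate the answer. Its expression changes are extensive, include FLO11's own upstream regulators, and resemble those of aneuploids that repress FLO11. Smoothness alone may do almost nothing.

I therefore want cis3Δ as well, with two independent isolates of each deletion in the euploid parent. Its track record covers only one background, so I must confirm that it turns smooth here while keeping most FLO11 expression. Otherwise I will try another structural gene.

I will sequence everything together, omit extra chromosomes from normalization, and take log2 changes against the parent, subtracting one for disomic genes in a haploid. The quietest equally smooth mutant supplies my estimate, since a real shape response should occur in all of them.

Then I will compare magnitudes among the strongest responders. Similar changes everywhere are morphology candidates. Overlap with flo11Δ alone is consistent with reduced Flo11, provided the aneuploids repress it, and restoring its expression would help test that reading.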